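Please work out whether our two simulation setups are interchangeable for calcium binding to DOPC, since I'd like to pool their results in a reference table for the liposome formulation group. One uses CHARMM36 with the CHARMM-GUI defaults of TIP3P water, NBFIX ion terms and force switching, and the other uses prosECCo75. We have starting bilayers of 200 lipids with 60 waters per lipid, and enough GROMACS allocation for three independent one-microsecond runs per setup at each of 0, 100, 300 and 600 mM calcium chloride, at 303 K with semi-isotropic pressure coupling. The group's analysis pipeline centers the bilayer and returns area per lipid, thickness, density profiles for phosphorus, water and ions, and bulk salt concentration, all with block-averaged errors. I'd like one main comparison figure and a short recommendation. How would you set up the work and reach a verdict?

These setups curb calcium overbinding in different ways. NBFIX adjusts specific pair distances, weakening direct contact between calcium and lipid oxygens, while prosECCo75 scales charges to mimic electronic polarization. They could therefore accumulate similar amounts of calcium at the interface while disagreeing about whether it touches the lipids.

The box size is manageable. With 12,000 waters, 100 mM means only about 22 calcium ions, so binding can noticeably deplete the solution, but the pipeline's measured bulk concentration gives me a fair axis. Slow exchange is possible, although both models should release calcium much faster than uncorrected ones, and three independent microsecond runs should expose poor convergence. The salt-free runs let me separate baseline structural differences from calcium effects.

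My larger concern is false agreement. Every pipeline output is either a bulk property or an average over the membrane plane. A hydrated ion beside a phosphate can sit at the same depth as one directly coordinated to it, and area and thickness may barely distinguish them. I suspect NBFIX will favor water-separated association and prosECCo75 more direct contact, though I'm unsure by how much. A pooled number would then blend two different meanings of bound calcium.

I'll run the planned 24 simulations and add a coordination analysis of the same trajectories, counting calcium in direct and water-separated contact with phosphate and carbonyl oxygens, using each model's radial distribution minima as cutoffs. The main figure will show both populations per lipid against measured bulk concentration, with uncertainty across replicates. I'll recommend pooling only if the intervals on the differences fall within a tolerance agreed beforehand, say 20% of total bound calcium, for both populations across the range. Otherwise, the table gets separate columns, even if the density profiles overlap.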